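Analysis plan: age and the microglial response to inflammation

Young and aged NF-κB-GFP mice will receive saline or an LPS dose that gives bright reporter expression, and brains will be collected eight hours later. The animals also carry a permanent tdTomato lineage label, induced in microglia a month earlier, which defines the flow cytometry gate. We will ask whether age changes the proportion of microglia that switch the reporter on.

The primary outcome will be each mouse's GFP+ percentage, modeled on age, treatment and their interaction. We will report the interaction with its confidence interval.

Such percentages can mislead for basal signaling in aging blood stem cells, where faint activity may be missed and activated cells may shed the markers that define them. Endogenous assays, with inducibility and fate tests, are then needed. Our gate uses a permanent label that activation cannot remove, and our endpoint is a strong induced signal. The standard comparison will therefore proceed without those additions.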